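A deletion pulldown is meant to confirm where a partner binds a protein: remove the site, and less partner should come down. I've been reading that with talin, which folds back on itself, more can come down instead. Possibly the deletion opens the molecule and uncovers other sites.

What I take from this is that subtracting a component can alter whatever remains. I can't rank effects by how much has been taken out.

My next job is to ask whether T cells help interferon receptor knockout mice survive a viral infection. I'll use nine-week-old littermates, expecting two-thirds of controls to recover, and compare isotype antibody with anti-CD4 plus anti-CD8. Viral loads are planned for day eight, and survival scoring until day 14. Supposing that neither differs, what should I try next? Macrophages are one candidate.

Moving on would assume that my biggest subtraction gives my biggest effect. But one T cell subset may restrain the other, much as talin's domain may conceal its neighbours. Unlike the pulldown, my design also removes whatever would be released, so I need smaller removals to see it.

Mice of this kind can survive significantly better without both subsets than without either. Nobody knows why, and several other models show no reversal, so I have to test mine. Otherwise I could abandon T cells with two effects undiscovered.

The next experiment would be isotype, anti-CD4, anti-CD8 and both, side by side, and I might as well start with that. About 25 per group should detect survival falling to 20%. Day-eight loads can look normal despite poor clearance later, so I'll also maintain depletion, weigh daily through recovery, and measure tissue virus around day 21.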